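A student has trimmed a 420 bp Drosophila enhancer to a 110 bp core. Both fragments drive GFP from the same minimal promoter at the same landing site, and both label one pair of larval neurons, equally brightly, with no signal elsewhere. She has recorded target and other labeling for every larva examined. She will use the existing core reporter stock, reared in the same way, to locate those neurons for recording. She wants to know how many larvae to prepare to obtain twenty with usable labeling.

Most people would divide twenty by the fraction of core reporter larvae that were labeled correctly. Following how the observations arise shows that this is right.

1. Start with what determines expression. A larva shows usable labeling with some probability p. This depends on the core, its neighboring DNA, the promoter, the insertion site, the genetic background and the rearing conditions. Thus p describes a whole construct in a particular stock.

2. Ask when p can be carried forward. Deleting flanks puts the core beside vector DNA, whereas substituting them preserves length and creates other junctions. These arrangements can have very different probabilities, and a core that works alone can even be silent between substituted flanks. That matters when someone uses a truncation to predict the effect of rewriting flanks, especially if trimming altered the pattern.

3. Compare the tested and intended arrangements. She will record from the very stock she scored. Every junction stays the same, and she makes no claim about the flanks in the full enhancer. Her counts apply directly, with no further constructs.

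4. Estimate the probability. Let n be the number of core reporter larvae scored at the stage she will use, and let k be the number with clear, specific target labeling. Treating larvae as independent gives a binomial count with mean np, so the estimate of p is k/n.

5. Solve for the number to prepare. Among N new larvae, the expected number with usable labeling is Np. Setting this equal to twenty gives N = 20n/k, rounded up.

6. Allow for chance. The usable count has standard deviation √[Np(1 − p)]. For a practical margin, increase N until Np minus twice that quantity is at least twenty. Add some spares if n was small, because p is then less certain.

She can now collect that many larvae and begin recording.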